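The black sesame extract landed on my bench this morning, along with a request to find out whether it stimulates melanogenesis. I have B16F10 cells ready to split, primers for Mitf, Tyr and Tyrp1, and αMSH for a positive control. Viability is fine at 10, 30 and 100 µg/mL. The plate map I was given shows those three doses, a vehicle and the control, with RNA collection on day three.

Expression data from B16F10 monocultures describe cells cut off from the αMSH and other cues that keratinocytes provide in skin. If sesame merely turns up the response to those cues, this map could give me three flat genes beside a perfect control, and I'd wrongly bin it.

So my first job is finding a background dose of hormone that is silent alone. I'll try 0.02 to 20 nM, guessing I'll land near 0.2 nM, and keep the highest that leaves RNA, tyrosinase and melanin unmoved.

My map then grows to nine conditions: vehicle, background alone, 20 nM αMSH, and three sesame doses each with and without background. Everything goes in together, with equal solvent and no phenol red.

At 72 hours I'll work out 2^(−ΔΔCt), setting the combinations against background alone and plain sesame against vehicle. The interaction term of a two-way ANOVA on ΔCt will tell me whether sesame's effect depends on the hormone. I'd follow a dose-dependent rise with enzyme and pigment assays on the same background. I don't know how common such potentiators are, but four extra conditions are cheap.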